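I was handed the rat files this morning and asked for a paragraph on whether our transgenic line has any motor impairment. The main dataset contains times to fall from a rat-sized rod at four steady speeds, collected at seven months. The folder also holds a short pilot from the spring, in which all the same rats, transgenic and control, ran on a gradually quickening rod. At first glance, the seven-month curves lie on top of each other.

Ordinarily I would compare the curves and call the line unimpaired, but that would treat a practised performance as pure coordination. The pilot was training. Although every rat received it, clumsy ones may have improved most, perhaps enough to draw level at all four speeds.

I'll ask for age-matched littermates that missed the pilot. If there aren't any, I'll book a rapidly reversing rod, plus a steady-speed repeat that week to account for ageing. Today's paragraph will say that these rats had rod experience, that no difference was apparent, and that learned compensation remains untested.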